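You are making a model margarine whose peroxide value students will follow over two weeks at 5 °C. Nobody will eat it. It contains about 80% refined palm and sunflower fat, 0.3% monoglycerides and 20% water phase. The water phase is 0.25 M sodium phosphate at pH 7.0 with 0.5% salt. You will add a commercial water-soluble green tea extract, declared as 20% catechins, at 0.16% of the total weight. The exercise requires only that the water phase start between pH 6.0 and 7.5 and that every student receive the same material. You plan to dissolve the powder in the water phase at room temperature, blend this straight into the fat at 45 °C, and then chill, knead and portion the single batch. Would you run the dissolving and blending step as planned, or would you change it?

All of the extract goes into a fifth of the product, so 0.16% overall becomes 0.8% in the water phase, or about 8 grams per litre. Only 1.6 grams of that is catechins, roughly 4 millimolar, and such weak acids will barely move 250 millimolar phosphate.

What about the undeclared 80%? It is probably carrier and other tea solids, but a commercial powder could contain an acidulant. If I take the extreme case that all 6.4 grams per litre is citric acid, I get 33 millimolar, supplying at most 100 millimolar of protons. At this ionic strength the buffer holds about 150 millimolar of its basic form and 100 of its acidic form. Shifting those to 50 and 200 brings the pH to about 6.2. Even that unrealistic powder leaves me inside the permitted range.

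Catechins do oxidize at neutral pH, faster when warm, and they can generate some hydrogen peroxide as they go. That would matter if I were measuring the potency of a known antioxidant dose. Here the solution is made at room temperature, goes straight into the fat and is then chilled, so its warm exposure is short. Further change during storage may influence the peroxide curve, but it belongs to the material every student is following, and the exercise demands no particular rate of oxidation.

That leaves the question of whether the portions will be alike. A water-soluble powder at under 1% should dissolve readily, and dissolving it first spreads it better than adding it dry to fat. At 45 °C an ordinary palm and sunflower blend is liquid, the monoglycerides help disperse the water, and chilling traps the droplets among fat crystals. Kneading one batch before dividing it evens out what variation remains.

I am confident that both requirements will be met, and a different buffer or order of addition would give me more work for no useful gain. I would dissolve and blend exactly as planned.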